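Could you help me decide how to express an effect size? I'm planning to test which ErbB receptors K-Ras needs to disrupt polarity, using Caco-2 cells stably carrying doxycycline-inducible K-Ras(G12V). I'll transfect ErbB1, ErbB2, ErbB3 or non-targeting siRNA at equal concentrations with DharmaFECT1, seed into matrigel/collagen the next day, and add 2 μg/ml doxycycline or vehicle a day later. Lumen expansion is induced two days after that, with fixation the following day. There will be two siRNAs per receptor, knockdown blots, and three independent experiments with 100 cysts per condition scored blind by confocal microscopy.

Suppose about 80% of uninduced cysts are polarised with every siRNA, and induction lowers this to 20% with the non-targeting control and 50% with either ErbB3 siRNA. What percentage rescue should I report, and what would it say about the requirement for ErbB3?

Let's draw the two gaps. With control siRNA, K-Ras lowers polarisation from 80% to 20%, a loss of 60 points. With ErbB3 siRNA, it falls from 80% to 50%, a loss of 30.

The usual rescue calculation assumes a system with a healthy baseline that the treatment leaves alone, and an equal insult in every arm. Caco-2 cells suit it because they have wild-type K-Ras and form polarised cysts, and here every siRNA leaves the baseline at 80%.

Could transfection weaken the insult by lowering transgene expression? Any general effect of the lipid or RNA load is shared by the non-targeting control, which still shows strong disruption. The transgene is also stably carried, so there is no co-transfected plasmid competing for delivery. We would need two different ErbB3 sequences to suppress it selectively, substantially and about equally, which is unlikely. Probing induced lysates for K-Ras alongside the knockdown blots would be an easy confirmation.

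We should also remember that siRNA leaves some receptor behind and dilutes as cells divide. It clearly acts long enough to have an effect here, but residual ErbB3 could account for some of the remaining disruption.

So we report 50% rescue, calculated as (50 − 20)/(80 − 20), alongside the raw percentages and the 30-point absolute gain. We calculate it for each siRNA within each experiment. ErbB3 is required for the full disruption of polarity by K-Ras in this model, although the result does not establish that the other half is independent of ErbB3.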